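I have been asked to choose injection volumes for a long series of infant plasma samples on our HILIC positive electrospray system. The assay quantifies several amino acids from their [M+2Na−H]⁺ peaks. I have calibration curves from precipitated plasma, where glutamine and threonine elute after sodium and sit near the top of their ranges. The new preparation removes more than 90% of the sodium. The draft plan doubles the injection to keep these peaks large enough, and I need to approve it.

These areas arise as recovery × ionization efficiency × adduct fraction, and sodium lowers efficiency even as it supplies adducts. With most of it gone, my polar, later-eluting glutamine and threonine may give larger adduct peaks, so doubling could push them into saturation. I expect losses only for early, less polar compounds like leucine. Since the evidence is slight, I will first compare absolute areas from both preparations at the present volume. I will then choose a volume at which at least five of eight spiked levels, bracketing my samples, fall within ±15% of nominal.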